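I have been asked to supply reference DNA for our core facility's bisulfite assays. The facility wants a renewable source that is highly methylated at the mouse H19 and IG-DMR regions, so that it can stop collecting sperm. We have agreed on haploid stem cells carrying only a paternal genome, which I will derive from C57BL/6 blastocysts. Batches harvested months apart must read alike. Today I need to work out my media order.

I must schedule serum withdrawal after the first or second passage. One serum medium throughout would be simpler, but both regions would slowly lose methylation and my standard would drift. Starting without serum would give outgrowths that I could not passage. So I will plate in DMEM with 15% fetal bovine serum, then change for good to serum-free N2B27. Feeders, 1,000 U/mL LIF, 1.5 µM CGP77675 and 3 µM CHIR99021 stay throughout. Evidence is limited to a few lines, up to about passage 60, so I will assay every batch.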